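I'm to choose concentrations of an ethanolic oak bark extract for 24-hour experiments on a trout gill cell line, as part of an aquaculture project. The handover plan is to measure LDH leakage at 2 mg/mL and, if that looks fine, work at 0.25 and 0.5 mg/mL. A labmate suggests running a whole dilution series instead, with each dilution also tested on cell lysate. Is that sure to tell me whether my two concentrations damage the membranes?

Yes, for the conditions I test. It measures those concentrations directly and shows whether I can believe the assay. The handover plan does neither, and an extract can look harmless at a high dose while making cells leak at lower ones. I don't know whether oak bark does that to gill cells, which is my reason to look.

I'll make twofold steps from 2 down to about 0.03 mg/mL, diluting in ethanol and adding equal volumes to phenol red-free medium. Exposure will last the full 24 hours, alongside medium-only, vehicle and fully lysed wells. Percentage release is 100 × (treated − vehicle) / (lysis − vehicle).

Identical lysate portions will get each dilution or vehicle. If the extract depresses their LDH signal, I'll score the series by dye exclusion. I'll also compare cell-free absorbance before and after a brief spin to estimate precipitation.

My limit is 10% release, and a good MTT result won't override it. If even the bottom dose fails, I'll dilute further. I'll keep only tested concentrations below the first failure and measure leakage again in the real experiment.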